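How can a test work properly and still miss what it was built to find? Microbiologists often detect extra copies of a gene through a fluorescent marker next door. Yet bacteria can copy the gene and leave out the marker, which does them no good, so real amplifications go uncounted.

Biochemists look for enzymes that cut bacterial walls by embedding walls in a gel and watching for transparent patches. Feeble cutters can be invisible, probably because tightly linked walls stay in place after limited damage. In each case, the signal has a condition attached.

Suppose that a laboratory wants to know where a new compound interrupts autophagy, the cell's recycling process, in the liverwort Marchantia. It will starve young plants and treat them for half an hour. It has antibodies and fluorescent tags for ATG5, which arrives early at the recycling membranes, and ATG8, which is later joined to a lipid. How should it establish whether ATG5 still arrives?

Looking for bright dots comes with its own condition, which is that arrivals must be packed together. ATG5 dispersed over tiny membranes would probably be as invisible as the unmarked gene copy or the lightly cut wall. The compound would seem to act earlier than it does.

In the plant Arabidopsis, ATG5 can lose its dots even as more of it turns up with the membranes. The liverwort may or may not follow suit, so the laboratory should separate membranes from identically treated plants before naming the step. That means grinding them in cold buffer without detergent, removing debris and spinning at 137,000 × g for 20 minutes. It should compare pelleted and total ATG5 with solvent controls, and separately measure lipid-linked ATG8 on a urea gel. If ATG5 stays in the pellet while lipid-linked ATG8 declines, the interruption probably comes after arrival.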